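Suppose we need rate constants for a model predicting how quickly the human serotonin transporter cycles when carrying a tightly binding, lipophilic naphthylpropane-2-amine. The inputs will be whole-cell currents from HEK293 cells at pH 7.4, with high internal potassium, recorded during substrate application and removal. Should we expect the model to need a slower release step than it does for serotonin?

Equating buffer decay with release ignores rebinding. For occupied fraction B, free fraction F and residual amine concentration c, a simple balance is

dB/dt = −kB + k_on·c·F.

Fast, saturating blocker drives F toward zero, leaving B = B₀exp(−kt). Because k includes other steps, it only bounds the off-rate from below.

External pH 5.5 corrects the small currents and bell-shaped curves possible at 7.4, but rebinding remains. There, after barely saturating amine, k can equal serotonin's. Labs' findings vary, so compare both pH values, with and without blocker. If the rates match in blocker, do not infer slower release.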